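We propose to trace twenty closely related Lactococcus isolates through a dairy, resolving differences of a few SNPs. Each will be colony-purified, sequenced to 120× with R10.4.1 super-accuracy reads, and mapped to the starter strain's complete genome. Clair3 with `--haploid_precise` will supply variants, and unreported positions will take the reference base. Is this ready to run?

Most reviewers would query coverage, but 120× is ample. My concern is that one automatic classification decides which candidates exist. True cases with an unexpected appearance fail such tests, much as prion protein on steel is overlooked when analysts insist on its usual drop in size after digestion.

In Enterobacterales, Clair3 mislabels some well-supported SNPs as heterozygous, for unclear reasons, and this option discards them. I suspect the same in Lactococcus, though that needs testing. Loss from all carriers would merge distinct isolates, while loss from only some would invent differences, since you fill gaps with reference.

Please add BCFtools as a second source of sites, rather than admitting all heterozygous calls, which is likely to worsen accuracy. Recount the pooled sites in every isolate, entering N without a clear majority on both strands. Before the full run, compare mapping and polished-assembly calls with Illumina results for several isolates, because neither approach wins in every organism.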